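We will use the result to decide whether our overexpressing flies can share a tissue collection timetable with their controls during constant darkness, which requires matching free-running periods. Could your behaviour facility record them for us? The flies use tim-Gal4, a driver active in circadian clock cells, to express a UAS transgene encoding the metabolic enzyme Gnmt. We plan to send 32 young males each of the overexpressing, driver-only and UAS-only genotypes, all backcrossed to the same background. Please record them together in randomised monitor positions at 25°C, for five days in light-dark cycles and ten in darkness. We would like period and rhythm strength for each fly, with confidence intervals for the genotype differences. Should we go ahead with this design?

Small period differences accumulate in darkness, so is the recording precise enough to guide a shared timetable? Suppose individual periods have a standard deviation of about 0.4 hours and 28 flies per genotype remain usable. The standard error of a difference is then about 0.11 hours, giving a 95 percent interval of roughly thirteen minutes either way. That amounts to about forty minutes of uncertainty in drift after three days, or just over an hour after five, which is small beside usual circadian collection intervals. Ten days of darkness provides enough cycles, and the requested intervals will show how large a mismatch remains possible.

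Could the driver itself alter the period? Flies carrying tim-Gal4 can run slightly long, and a UAS insertion can have its own effects. Both are represented by separate controls, and backcrossing limits background differences. Besides, a mismatch matters for the timetable whatever its cause, and this comparison would reveal it. I need not predict whether Gnmt affects the clock, since either result answers the question.

What if overexpression weakens rhythms and makes period estimates unreliable? Rhythm strength is being measured for every fly, so that would be visible. Young males generally give clean records and produce no larvae to disturb the tubes. Five days of entrainment, simultaneous recording and randomised positions deal with starting phase and incubator gradients.

Does locomotion represent the tissue being collected? Activity reports the brain's pacemaker, and peripheral clocks can damp or drift in darkness. That would limit a claim about molecular phase in a particular organ. Here, however, the stated requirement is matching free-running periods for scheduling, and locomotor recording is the standard way to establish those in flies.

None of these concerns gives me a reason to alter the design, and I am confident it can support your timetable decision. Go ahead and send the three genotypes as planned.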